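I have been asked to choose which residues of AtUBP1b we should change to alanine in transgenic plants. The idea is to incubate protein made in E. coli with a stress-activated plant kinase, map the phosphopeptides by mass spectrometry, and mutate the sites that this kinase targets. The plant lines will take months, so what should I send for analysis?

I should send a no-kinase sample from the same preparation along with the reaction. AtUBP1b from E. coli already has serine, threonine and tyrosine phosphorylation that mass spectrometry detects, so a single map could have me mutating sites our kinase never touches. Lambda phosphatase cannot replace that control. It seems to remove only some signal, though the blots lack numbers, and tyrosine clearance is unknown. I will process both samples identically, compare them site by site, and order mutations only where phosphorylation rises above the no-kinase level.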